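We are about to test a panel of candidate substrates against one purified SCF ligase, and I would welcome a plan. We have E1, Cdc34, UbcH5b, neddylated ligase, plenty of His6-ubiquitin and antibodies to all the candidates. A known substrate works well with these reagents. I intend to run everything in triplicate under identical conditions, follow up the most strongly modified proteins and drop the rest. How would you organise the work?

Make one purchase before you begin: untagged ubiquitin. With the His6 form, a good substrate can look poor even while your known substrate performs perfectly, because the tag's effect can depend on the protein being modified. Triplicates would only repeat that error, and you could drop your best candidate.

1. **Build the panel around untagged ubiquitin.** Use it at 75 µM with 0.2 µM candidate, 50 nM neddylated ligase, 170 nM E1, 0.25 µM E2 and 5 mM Mg-ATP. Give every candidate a minus-ligase control.
2. **Try each E2 alone.** Cdc34 and UbcH5b may give different rates and products. Slow UbcH5b reactions may require 1 µM E2 with 150 nM ligase.
3. **Follow the kinetics.** At 30°C, collect samples into SDS buffer at about 0, 2, 5, 15, 45 and 90 minutes.
4. **Score substrate consumption.** Blot for each candidate and read its unsaturated, unmodified band, U. Conversion equals 1 − U(t)/U(0). Rank on the initial ligase-dependent rate, as different antibodies make ladder strengths incomparable.
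5. **Validate any tag for every candidate.** This includes Flag, which has not been shown to be universally harmless.
6. **Revisit any weak result obtained with your His6 stock.** Assay that candidate and the known substrate with matched concentrations of tagged and untagged ubiquitin, altering nothing else. Rescue of the candidate alone reveals bias and calls for reranking without the tag. Similar gains in both suggest a general tag or stock defect. No gain sends you to E2 choice, folding, ligase binding and priming modifications.

This precaution rests on sparse, qualitative evidence, so neither the size nor the frequency of the effect is known. Do not exempt candidates on the basis of surface charge, since that explanation is untested. Ligase-dependent modification with His6-ubiquitin still counts as a hit, and your top candidates will still need testing in cells.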